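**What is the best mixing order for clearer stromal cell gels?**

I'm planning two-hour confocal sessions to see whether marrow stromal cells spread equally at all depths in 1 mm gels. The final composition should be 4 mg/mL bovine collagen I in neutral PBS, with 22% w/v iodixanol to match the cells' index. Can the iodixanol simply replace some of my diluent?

Swapping it for diluent is most people's first move, but as little as 3% leaves collagen runny after thirty minutes at 37°C. If you needed it present during setting, covalent crosslinking would be workable.

For native collagen, your best bet is gelling without it for 30–60 minutes, then soaking in isotonic 22% iodixanol medium. Refresh that two or three times, give it about an hour, and image in it. Soaking might change the fibrils, so rehearse on a spare. Use real samples once it survives tilting as well as an unsoaked gel throughout a session, with living, spreading cells.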